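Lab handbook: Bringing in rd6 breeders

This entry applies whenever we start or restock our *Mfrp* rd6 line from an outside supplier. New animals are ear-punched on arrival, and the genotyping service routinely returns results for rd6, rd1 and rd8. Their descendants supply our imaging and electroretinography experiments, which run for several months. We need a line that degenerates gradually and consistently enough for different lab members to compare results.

1. Add *Pde6b* rd10 to every founder's order before mating. Supplied rd6 animals may carry it, and the routine rd1 test examines exon 7, whereas rd10 sits in exon 13. It is documented in just one rd6 colony, but the extra test is cheap.

2. Request a separate exon 13 amplicon and inspect the Sanger trace at c.1678. A lone coding-strand C is clean, C with T is heterozygous, and a lone T is homozygous. Appearance will not identify carriers.

3. Pair only rd6 homozygotes clear of all three contaminants. Carrier pairs yield roughly one pup in four with no detectable outer nuclear layer at six weeks. Replace carriers, or cross them to noncarriers and select clean offspring.

4. Freeze founder DNA so that later surprises can be traced.

5. Image the first litters by OCT at four and six weeks, and spot-check later generations. Detachment or drastic thinning in some animals can reveal alleles we never tested.

6. If outliers remain unexplained, sequence affected and unaffected relatives' genomes at about 30-fold coverage, because guessing genes from appearance can mislead.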